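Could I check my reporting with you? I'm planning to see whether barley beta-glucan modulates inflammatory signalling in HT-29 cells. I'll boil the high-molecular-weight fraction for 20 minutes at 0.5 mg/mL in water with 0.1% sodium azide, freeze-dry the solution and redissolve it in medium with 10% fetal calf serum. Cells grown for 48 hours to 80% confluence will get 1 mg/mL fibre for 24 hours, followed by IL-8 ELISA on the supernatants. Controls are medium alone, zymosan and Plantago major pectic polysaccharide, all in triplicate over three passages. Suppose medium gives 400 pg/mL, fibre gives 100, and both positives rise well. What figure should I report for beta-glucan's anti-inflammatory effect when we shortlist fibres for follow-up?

I'll follow the material from the tube to the cells. The starting solution holds 0.5 mg/mL glucan and 1 mg/mL sodium azide, so there is twice as much azide as fibre. Boiling near neutral pH drives off little as hydrazoic acid, and freeze-drying removes the water while leaving the salt. With no dialysis or precipitation, essentially all of it reaches the medium.

At 1 mg/mL fibre, that means 2 mg/mL sodium azide, or about 31 mM. If you instead weigh the dried powder as though it were all fibre, you still get about 10 mM. Azide inhibits cytochrome c oxidase at around millimolar concentrations and below. HT-29 cells can lean on glycolysis, but over 24 hours I would expect serious energy stress, reduced protein synthesis, stalled growth and probably some death. IL-8 has to be made and secreted by those cells, so this could easily explain the whole fall. Neither medium alone nor the positive controls would reveal it, since they contain no azide as described.

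Next I follow the IL-8 into the ELISA. Azide inhibits peroxidase, but a sequential assay washes it away before the enzyme arrives. The fibre might also retain some IL-8, although a neutral glucan seems unlikely to hold three quarters of it in 10% serum. Spiking known IL-8 into the treated medium would check recovery, but the cells' azide exposure is much the larger problem.

I would therefore report no anti-inflammatory figure from this design. The drop from 400 to 100 pg/mL is arithmetically 75%, but it most likely reflects azide toxicity and should not earn a place on the shortlist. Omit the azide or dialyse it out, then repeat with a fibre-free process blank and measurements of viability and cell number. To claim an anti-inflammatory effect, also test the clean fibre against a stimulus such as TNF.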